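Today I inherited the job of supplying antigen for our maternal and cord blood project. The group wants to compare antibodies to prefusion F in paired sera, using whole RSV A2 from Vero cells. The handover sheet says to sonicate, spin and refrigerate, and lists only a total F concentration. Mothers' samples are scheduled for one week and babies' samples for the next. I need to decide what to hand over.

The usual approach is to keep one untreated tube cold, but that lets prefusion F refold for good. I could start with little after sonication and have practically none three days later, so both sets of sera would meet the wrong antigen.

I need a measure of shape, then. I'll run a sandwich ELISA with noncompeting capture and a stabilized prefusion standard. For each detector, I'll multiply standard concentration by sample dilution factor at the same linear-range absorbance, then divide AM22's result by motavizumab's.

That ratio will decide my harvest time, starting near 60 hours. I'll scrape and clarify cold and skip the sonicator. Same-day use won't cover two weeks, so I must fix immediately, as I can't rescue it afterward.

I'll bracket 0.05% actual formaldehyde for 12–24 hours at room temperature, keeping an untreated control, because that figure has limited support. Underfixing allows decay and overfixing erases binding, so I want the middle of my window. Then I'll dialyze into high salt, freeze at −80 °C, verify inactivation, and retest each week.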